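Can a perfect count give the wrong answer? In migration assays, people count cells on the far side of a porous membrane. During long runs some cross and then fall into the well, so weakly attached cells appear to be poor travellers.

In retinal flat mounts, dissection takes off part of the periphery, where cells are fewest, and the density of the remainder overstates that of the whole retina. Both counts describe survivors that differ from what went missing.

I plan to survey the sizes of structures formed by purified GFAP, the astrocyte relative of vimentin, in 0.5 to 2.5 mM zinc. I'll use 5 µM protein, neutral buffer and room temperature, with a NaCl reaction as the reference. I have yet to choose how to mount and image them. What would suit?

Size could decide what stays mounted. An electron microscope grid might shed large structures as the membrane sheds cells, skewing my survey towards small ones. Vimentin's zinc bundles show up optically while fixed grids look almost bare, probably from such losses. Whether GFAP follows suit needs testing. Retinas can be compared within a region they all preserve, but my missing class could be the main product.

So I'll assemble 10 µL zinc reactions directly on slides, cover for 15 minutes, and view them unwashed by differential interference contrast and, with some labelled GFAP, fluorescence. Negative staining remains my method for NaCl filaments. Matching zinc grids will provide the test: if they lack bundles seen on glass, I won't use them for sizing.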